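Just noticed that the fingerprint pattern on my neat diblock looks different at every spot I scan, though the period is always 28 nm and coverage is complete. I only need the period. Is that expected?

Yes, that's exactly what a healthy film does. Ordering starts independently all over the wafer, and nothing on an unpatterned surface favours one in-plane direction, so each area ends up with its own swirls and defects. The period is set mainly by chain length and the repulsion between the blocks, which is why you get 28 nm everywhere. Longer annealing would enlarge the grains, but you don't need that.

To get a number you can report:

1. Use scans from three to five spots, each about 2 µm across at 512 pixels or more. That gives roughly 70 periods per image and seven pixels per period.
2. Flatten each image and take its 2D Fourier transform, which should show a ring. An oval usually means drift or unequal x and y calibration, so let the instrument settle and rescan.
3. Average around the ring and fit the first peak. The period is 1/f, or 2π/q if your software uses q.
4. Quote the mean and standard deviation across spots. Calibration error can exceed that scatter, so check against a pitch standard if a few percent matters.

Your existing scans may well be enough. Just use the Fourier transform in preference to line profiles, which read high whenever they cross the stripes obliquely.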